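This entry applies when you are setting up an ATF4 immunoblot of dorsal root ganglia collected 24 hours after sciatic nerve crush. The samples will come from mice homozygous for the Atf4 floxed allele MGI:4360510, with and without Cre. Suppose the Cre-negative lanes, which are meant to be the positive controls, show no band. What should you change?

Most people would try another antibody, but the blank may be real. Homozygotes from at least one colony of this line lack detectable ATF4 induction without Cre, so they cannot be trusted as positive controls. Run about three beside three wild-type littermates, with and without crush, and confirm injury with p-c-Jun. If injured wild types are also blank, troubleshoot the assay. If they give a clear band and homozygotes give little or none, keep the antibody, adopt wild-type controls, and move tissue-specific work to knockdown or a validated allele.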